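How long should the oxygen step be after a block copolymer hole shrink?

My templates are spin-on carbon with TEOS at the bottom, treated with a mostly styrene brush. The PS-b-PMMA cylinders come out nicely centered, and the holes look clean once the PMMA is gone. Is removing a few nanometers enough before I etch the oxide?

Quite possibly not, because you may have tens of nanometers to clear. Your brush can make the walls PS-wetting while the TEOS still attracts PMMA. Rather than anchoring the cylinder, that floor pulls down separate PMMA blocks, whose PS partners form a plug hidden beneath the opening.

Get a TEM cross section after PMMA removal, since the thickness depends on your process. Set the directional oxygen time to residue thickness divided by in-hole rate, plus overetch, and make sure enough mask remains. After transfer, strip and check that the oxide opened.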